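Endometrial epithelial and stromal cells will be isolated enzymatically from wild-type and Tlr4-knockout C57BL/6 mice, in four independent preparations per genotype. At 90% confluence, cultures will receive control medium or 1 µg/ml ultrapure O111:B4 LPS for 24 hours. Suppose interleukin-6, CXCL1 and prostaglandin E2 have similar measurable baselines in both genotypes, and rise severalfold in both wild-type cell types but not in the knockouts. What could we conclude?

LPS challenge of knockout cells is a method established largely with macrophages. It relies on the cells having the accessory proteins for LPS recognition, on the ligand being free of other agonists, and on the knockout leaving downstream machinery intact. The wild-type response shows that these endometrial cultures meet the first condition. Ultrapure LPS and the silent knockouts support the second.

A general inability of knockout cells to respond would also give a flat result. However, deleting Tlr4 removes one receptor while leaving the shared signalling machinery in place, and similar measurable baselines show that the cells can make and release all three mediators. Baselines do not prove inducibility, but this explanation needs an additional defect affecting both cell types across four preparations, which is unlikely. A TLR2 agonist or interleukin-1 would confirm responsiveness without being essential to the conclusion.

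Unlike a macrophage culture, an enzymatic tissue isolate is also assumed to owe its signal to cells other than leukocytes. A few resident macrophages could contribute, but they would have to supply most of the rise in both fractions after the intended cells had grown nearly to confluence. That is less likely than a direct response, and routine CD45 staining would show their abundance.

The supported conclusion is that cultured mouse endometrial epithelial and stromal cells require TLR4 to increase interleukin-6, CXCL1 and prostaglandin E2 in response to this LPS, at 1 µg/ml over 24 hours. Basal secretion does not require the receptor.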